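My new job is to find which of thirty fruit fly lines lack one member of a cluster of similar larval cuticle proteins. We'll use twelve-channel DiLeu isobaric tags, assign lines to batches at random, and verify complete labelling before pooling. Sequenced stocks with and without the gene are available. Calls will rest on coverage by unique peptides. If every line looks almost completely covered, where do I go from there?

Poor labelling is what everyone asks about with tags, but we'll have excluded that before anything is mixed.

The mixing itself concerns me more. Once positives and negatives share a measurement, a slight spill between their readouts is enough to tick the detected box for both. Coverage just adds up those ticks, regardless of strength. With TMT, a channel can display most of the peptides of a protein it lacks, probably owing to co-isolation and interference among reporters. DiLeu is a different reagent, so I have only a suspicion, but it too is read from reporters in a shared spectrum. Producing lines could make their null batchmates look complete, and I'd report that no line has lost the protein.

Deeper fractionation to find more peptides wouldn't answer that. I'd first put the stock without the gene in a batch beside the stock that has it. High coverage in the negative channel would show that coverage can't make these calls.

Then I'd include both stocks in every batch and compare each exclusive peptide's intensity with that batch's negative. I won't fix one ratio for the whole screen, since the separation with TMT can shrink from about ninefold to 2.5-fold. Ambiguous lines can be rerun individually alongside the stocks, where I'd look for strong signal across the distinguishable sequence versus scattered traces, without demanding zero peptides from a null. Lines that stay level with the negative go down as probably absent, and I'll confirm them by sequencing the cluster before I call anything a gene loss.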